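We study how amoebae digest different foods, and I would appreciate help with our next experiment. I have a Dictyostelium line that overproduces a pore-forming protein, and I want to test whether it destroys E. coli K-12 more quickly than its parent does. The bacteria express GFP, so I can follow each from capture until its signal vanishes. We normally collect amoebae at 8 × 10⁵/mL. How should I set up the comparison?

Begin by finding out whether the parent is slow enough to beat. Near your density, it can eliminate Klebsiella in 3–5 minutes, which leaves an improvement almost nowhere to show. Denser growth extends that to around 17 minutes, but the mechanism is unknown and E. coli may behave differently.

1. Time the parent alone after growth to 0.7, 2, 3.5 and 5 × 10⁶/mL. Settle on the lowest density giving a 15–20 minute median with normal locomotion and ingestion. If your usual cultures are already slow, keep them.

2. Seed each line at the target density divided by 2^(t/d), where t is growth time and d is its own doubling time. An overgrown parent would create a false advantage.

3. Film both every 30 seconds for two hours, in five planes 3 µm apart. Aim for about 30 bacteria per line in each of eight independent experiments.

4. Draw Kaplan–Meier curves from engulfment, censoring bacteria still glowing when tracking stops. For each experiment, calculate 100 × parent area / test area over 0–75 minutes.

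Values consistently above 100, with comparable uptake, indicate faster destruction at the density you chose.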